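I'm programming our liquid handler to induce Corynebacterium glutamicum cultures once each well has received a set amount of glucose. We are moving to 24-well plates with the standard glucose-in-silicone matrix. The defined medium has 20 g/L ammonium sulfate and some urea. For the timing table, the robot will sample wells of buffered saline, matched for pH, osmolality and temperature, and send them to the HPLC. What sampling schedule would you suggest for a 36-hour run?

Change the liquid before setting the schedule: load sterile culture medium in place of saline. With this matrix, ammonium lowers the measurable feed by about half, so a saline table would trigger induction when the cells had received only around half the intended glucose. HPLC will not fix that, because the difference arises in the well.

Have the robot sample at 2, 6, 12, 18, 24, 30 and 36 hours, using three new wells each time. That takes 21 wells. Track evaporation by weighing, allowing for liquid removed, and convert concentrations into milligrams per well.

Regress mass on time, omitting any saturating tail, to obtain the slope v and the initial burst m0. For a target within that range, program:

induction time = (target mass − m0) / v

Measure this curve instead of halving a saline value. The ammonium effect is flat from about 20 to 105 mM, but your medium has about 300 mM, and your wells differ from the 96-well format. Store the table by medium and plate type, since one high-release formulation shows almost no ammonium effect.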